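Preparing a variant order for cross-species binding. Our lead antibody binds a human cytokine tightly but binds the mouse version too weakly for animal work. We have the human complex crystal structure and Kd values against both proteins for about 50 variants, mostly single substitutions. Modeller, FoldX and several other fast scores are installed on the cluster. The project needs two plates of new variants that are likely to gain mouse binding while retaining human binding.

1. Build the measured variants with Rosetta as well as Modeller. Make about 20 models per complex with each, including the parent, using the same template and subsequent minimization. The order depends on choosing a good score, and an unsuitable builder can cost a score as much as half its correlation. Minimization, side-chain repair and averaging can all leave shared model errors intact.

2. Reserve some variants for confirmation, so that the final check is independent. Apply several fast scores to both ensembles, keeping each score's own preparation. Average per complex and correlate with ΔG = RT ln Kd. Reject no score on one builder's models.

3. Plot correlation against the number of models averaged, bootstrapping models for error bars. Ten often give most of the benefit, but a rising curve calls for more. Compare pairwise heavy-atom RMSD within ensembles, since narrow sampling is a possible, unproven cause of builder differences.

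4. Inspect human and mouse results separately before pooling. Antigen-dependent offsets can reverse the pooled correlation and masquerade as species preference.

5. Estimate the noise ceiling, so that expectations are realistic. Add independent Gaussian errors of the assay's size to two copies of the measured ΔG values, correlate them, and average over many repeats.

6. Choose the builder and score as a pair, bootstrapping over variants. Confirm it on the reserved set, because the best of many pairs looks better than it is. Evidence for Rosetta's advantage is thin, and this check shows whether your choice holds.

7. Try that pair before molecular dynamics or refitting energy weights, which need more computation or training data and may do no better.

8. Rank new variants against each antigen with the chosen pair, and fill both plates with varied candidates, because single predictions often miss. Consider docking any variant likely to reorient, since template models assume an unchanged binding orientation.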